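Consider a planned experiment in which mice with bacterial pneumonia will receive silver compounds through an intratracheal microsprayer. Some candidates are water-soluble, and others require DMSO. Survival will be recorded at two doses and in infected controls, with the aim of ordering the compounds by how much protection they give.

Using DMSO throughout and subtracting one sham removes only the solvent's own effect. Write treated survival as B + V + D(d) + I(d), representing baseline, vehicle effect, drug effect in water at dose d, and interaction. Sham survival is B + V, so subtraction leaves D(d) + I(d).

Reading this as D(d) assumes I(d) = 0. Yet soluble silver carbenes nebulized for mouse Pseudomonas pneumonia lose benefit with dose in 10% DMSO, unlike in water, probably through interaction. Microspraying therefore needs that assumption checked. Keep soluble compounds in water, subtract each vehicle's own sham, and rank within vehicles.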